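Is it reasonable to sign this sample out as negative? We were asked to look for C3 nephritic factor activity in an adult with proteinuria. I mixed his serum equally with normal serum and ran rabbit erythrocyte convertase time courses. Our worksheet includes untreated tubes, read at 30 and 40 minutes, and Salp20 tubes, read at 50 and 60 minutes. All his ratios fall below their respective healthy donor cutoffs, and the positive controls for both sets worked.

Most people would check the controls and report no detectable activity, and that is correct here.

A negative result deserves another look when it comes only from serum containing active properdin. Some nephritic factors stabilize the convertase only without properdin, so such testing misses them. However, Salp20 is a properdin inhibitor. Your second set of tubes has already given those antibodies their chance to appear, at suitably late reading times, and it was negative too.

Finish the worksheet normally. For each set, record his mean lysis divided by that of the matching normal pool from the same run. Put the cutoff beside it, calculated as the healthy donors' mean ratio plus three standard deviations after the usual outlier check. Then write, "No convertase-stabilizing activity detected, with or without properdin inhibition."

There is no activity to subtype, so you do not need a binding titration. The result applies to this sample and assay, and the rest of his renal and complement investigation should continue as planned.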